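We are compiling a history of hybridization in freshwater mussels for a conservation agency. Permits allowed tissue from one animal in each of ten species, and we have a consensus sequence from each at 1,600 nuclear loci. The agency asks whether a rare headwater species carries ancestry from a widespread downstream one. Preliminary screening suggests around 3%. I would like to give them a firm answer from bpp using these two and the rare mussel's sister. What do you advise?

A firm answer requires more than those three mussels. When each species supplies one sequence, convincing support for a small contribution can hinge on which relatives and which other hybridizations the model contains.

Begin with all ten species on a fixed tree, analysing two random halves of the loci. Identify major gene flow elsewhere, including between ancestors and between sisters, which triplet screening can miss. Add triplets with different third species and groups of about five covering those events. Analyse the groups and the full set both with and without the events.

Using a uniform prior for the introgression probability φ, obtain B ≈ Prior(φ<ε)/Posterior(φ<ε) in each direction, at ε=0.01 and 0.001. Read B>100 as support and B≤0.01 as rejection.

Tell the agency that introgression occurred only if support is consistent, including across all ten species. If verdicts differ, tell them it is unresolved and request permits for more animals, especially headwater ones, for phased sequencing. That remedy is untested, and the sensitivity itself rests on little evidence, so show them the full comparison.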